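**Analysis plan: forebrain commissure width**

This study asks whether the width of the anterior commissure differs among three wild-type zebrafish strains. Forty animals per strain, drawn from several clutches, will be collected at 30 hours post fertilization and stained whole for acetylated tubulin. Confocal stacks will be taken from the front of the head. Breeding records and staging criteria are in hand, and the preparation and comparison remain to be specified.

We will use standard paraformaldehyde fixation and image intact embryos. Brain isolation becomes useful from about three days, when the eyes, jaw and gills conceal ventral and lateral structures. Large batches then justify trichloroacetic acid fixation and collagenase digestion in place of hand dissection. At 30 hours, however, the jaw and gills have not developed, and this commissure is accessible from the front, so nothing needs removing. Width will be measured blind to strain and compared in a mixed model with clutch as a random effect.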